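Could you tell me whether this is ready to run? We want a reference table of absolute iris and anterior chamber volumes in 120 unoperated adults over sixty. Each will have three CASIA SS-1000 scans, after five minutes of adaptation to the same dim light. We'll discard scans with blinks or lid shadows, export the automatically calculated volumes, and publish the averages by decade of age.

Most reviewers would ask about pupil size, but your fixed lighting and adaptation time deal reasonably with that.

What holds me back is that a program decides where the tissue ends, and nobody looks at its decision. Where a boundary is indistinct, an algorithm can misplace it in the same direction every time. Repeats then agree closely, and averaging gives you a more precise version of the wrong number.

Here the indistinct boundaries are the iris root, probably obscured by pigment, and the pupil margin, which is probably hard to separate from the lens. Discarding poor scans won't help, because clear ones are trimmed too. Your table would make the normal iris too small, and anyone comparing a carefully traced eye with it could wrongly call that iris bulky.

So the plan needs one more stage. Expect the automatic iris volume to be about 3-3.5 µL low, or 7-10%, and the chamber only about 1% high. Review every radial slice, beginning at the root, which nearly always needs extending to the ciliary body junction. Carry the outline to the pupil margin and the outer border of the posterior pigment epithelium, bring the angle recess to its true apex, and fix the anterior lens surface. After a second reader has checked, recompute both volumes. Go back over any eye whose iris shrinks or whose chamber moves by more than a few percent, and build the table from the corrected values.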